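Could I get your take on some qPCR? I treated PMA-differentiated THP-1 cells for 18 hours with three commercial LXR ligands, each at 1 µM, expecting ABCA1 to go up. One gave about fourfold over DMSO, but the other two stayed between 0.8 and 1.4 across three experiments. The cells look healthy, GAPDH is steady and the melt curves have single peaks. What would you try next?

I'd first check exactly what the two inactive compounds are, because "LXR ligand" also covers antagonists, inverse agonists and weak agonists. Your fourfold response shows that the cells and assay work.

If they're inhibitors, such as GSK2033 or SR9238, a flat result is plausible when basal LXR activity is low. If they're oxysterols, 1 µM is probably too little, as these usually need about 5 to 10 µM. Partial or LXRβ-selective agonists can also give small responses. If both should be potent full agonists, suspect the stocks: check the dilution arithmetic, look for precipitate and dissolve fresh powder.

One experiment should separate these possibilities. Run each at 0.1, 1 and 10 µM for 18 hours, alone and with a submaximal dose of a reference agonist, such as 100 nM T0901317. Include DMSO, the reference alone and 1 µM GW3965, with matched solvent throughout. Rest the cells for 24 hours without PMA, then treat in 1% or lipoprotein-deficient serum to reduce compound binding and background sterols. Measure ABCG1 too, since it often has a larger window.

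Induction only at 10 µM means low potency or a weak stock. Suppression of the reference response suggests an antagonist or inverse agonist, or a partial agonist if it also induces a little alone. If nothing happens either way, get the compound checked by LC-MS or replace it, and carry on with the one that works.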